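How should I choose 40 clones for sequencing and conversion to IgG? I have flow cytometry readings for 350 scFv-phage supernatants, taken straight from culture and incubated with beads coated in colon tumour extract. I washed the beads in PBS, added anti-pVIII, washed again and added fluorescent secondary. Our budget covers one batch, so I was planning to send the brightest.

Readings like yours arise when antibody labels every retained phage, including those stuck nonspecifically, so your brightest clones may simply be prolific. Before choosing, repeat the assay, adding anti-pVIII at 1 µg/mL straight into the bead/phage mixture. Shake for an hour, and only then wash and add secondary. Unbound phage probably mop up spare antibody, flattening background while binders remain detectable. Support is limited, so compare both orders on dilutions of scFv-free phage. Shortlist clones reaching twice that control's average, then titre, sequence and confirm them on tissue before paying for conversion.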